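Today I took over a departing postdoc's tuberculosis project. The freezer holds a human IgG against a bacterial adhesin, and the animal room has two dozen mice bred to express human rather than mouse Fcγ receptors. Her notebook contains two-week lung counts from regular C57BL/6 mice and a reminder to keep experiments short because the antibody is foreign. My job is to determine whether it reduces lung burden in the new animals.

Ordinarily I would copy her two-week endpoint, but that could hide a real benefit. These mice can have fewer lung bacteria than wild-type mice then, even untreated, and the difference fades by week four. Her worry about foreign protein need not rush me, because anti-human responses take around four to five weeks.

I will dose the day before infection, top up ten days after it, and harvest at three weeks. Since that timing is not firmly established, I will verify that my controls are high enough to reveal the reduction I expect.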